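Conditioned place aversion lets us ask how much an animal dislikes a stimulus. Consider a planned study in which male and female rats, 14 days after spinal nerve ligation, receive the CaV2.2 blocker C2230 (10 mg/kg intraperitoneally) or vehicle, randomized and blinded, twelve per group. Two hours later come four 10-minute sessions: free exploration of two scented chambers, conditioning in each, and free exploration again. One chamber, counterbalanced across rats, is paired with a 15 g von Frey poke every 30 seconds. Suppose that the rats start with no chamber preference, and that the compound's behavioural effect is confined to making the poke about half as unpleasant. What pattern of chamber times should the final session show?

After nerve ligation, a 15 g poke to the affected paw is unpleasant, and about twenty pokes in one chamber let the rat associate that place and its scent with discomfort. No pokes are given in the final session, so avoidance then reflects what was learned. With no initial preference and counterbalanced pairing, each rat starts with about 300 of the 600 seconds in each chamber, and any consistent shift can be attributed to conditioning.

A sedated rat might stay in the paired chamber simply because it moves little, which would mimic pain relief. That would require an effect on arousal or movement, however, and here the compound's only behavioural effect is on the unpleasantness of the poke. Both groups can explore and learn equally well, so their chamber times reflect how much they disliked the experience.

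Treated rats still receive a somewhat unpleasant stimulus, so they should still learn some avoidance. Time spent need not scale in proportion to unpleasantness, so the shift will not necessarily be exactly halved. As a rough illustration, vehicle rats might fall from 300 to 200 seconds in the paired chamber, and treated rats from 300 to 250.

The final session should therefore show vehicle rats clearly favouring the unpaired chamber, and C2230 rats showing a weaker aversion, with their time in the paired chamber lying between the vehicle value and an even split.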